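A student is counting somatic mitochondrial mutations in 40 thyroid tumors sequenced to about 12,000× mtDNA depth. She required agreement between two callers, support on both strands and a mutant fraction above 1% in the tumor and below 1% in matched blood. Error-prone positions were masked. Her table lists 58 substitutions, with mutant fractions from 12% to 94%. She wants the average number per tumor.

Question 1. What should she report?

Report all 58 calls, giving 58/40, or 1.45 detected mutations per tumor, and state the calling criteria.

Question 2. When can such a count be inflated?

It can be inflated when calls pile up at 1–5% heteroplasmy. Systematic errors there, often seen as excess T>G, can survive deep coverage and all her filters, so 5% is the default cutoff.

Question 3. Does that affect her answer?

No. Her lowest call is at 12%, so either cutoff keeps the same mutations. She can use the count as it stands.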